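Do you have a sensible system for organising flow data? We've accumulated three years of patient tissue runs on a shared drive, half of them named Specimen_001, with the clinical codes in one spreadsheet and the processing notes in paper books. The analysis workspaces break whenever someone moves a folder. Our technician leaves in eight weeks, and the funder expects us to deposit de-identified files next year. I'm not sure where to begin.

Start with what only your technician knows: which file belongs to which patient and experiment. Back up the drive, make the originals read-only, and don't rename or move anything yet.

Build one index with a row per file, covering path, coded patient ID, tissue, date, panel, controls and notebook page. Exporting FCS headers with flowCore gives you a head start. Have the technician fill the gaps and scan the books, most important studies first. By week six, check that someone else can reconstruct three runs unaided.

For new runs, use date_subject_tissue_panel names and keep each workspace with its data. FlowJo's ACS archives bundle both and survive moves.

Store the patient key separately. For deposition, check consent now, and scrub identifiers and dates from the filenames and headers of copies.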